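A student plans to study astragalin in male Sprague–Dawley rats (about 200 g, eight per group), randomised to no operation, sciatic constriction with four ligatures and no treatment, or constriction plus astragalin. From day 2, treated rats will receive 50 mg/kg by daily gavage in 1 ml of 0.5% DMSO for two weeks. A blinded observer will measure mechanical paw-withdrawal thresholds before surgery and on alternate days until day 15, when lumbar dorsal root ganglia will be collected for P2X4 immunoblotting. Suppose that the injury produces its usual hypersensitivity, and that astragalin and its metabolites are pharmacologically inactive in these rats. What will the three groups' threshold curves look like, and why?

With astragalin inactive, the two injured groups still differ in solvent exposure and daily gavage, and neither cancels against an untreated control.

DMSO can reduce pain and inflammation, so the dose matters. One millilitre of 0.5% contains 5 µl, or about 28 mg/kg in these rats. Systemic analgesia generally requires something on the order of grams per kilogram, and daily dosing is unlikely to close that gap. Gavage could also shift thresholds through stress or habituation, particularly if testing immediately follows dosing. However, all groups are handled repeatedly for testing, and any remaining effect should be small beside the hypersensitivity from a ligated nerve. Testing before each day's dose would minimise it.

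All three curves should therefore begin at a similar baseline. The unoperated curve will stay high and roughly flat. Both constriction curves will fall over the first several days, reach a low plateau around the second week and remain there through day 15. They should essentially overlap, because the injury is the same and neither the inactive compound nor this small amount of DMSO provides appreciable relief.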